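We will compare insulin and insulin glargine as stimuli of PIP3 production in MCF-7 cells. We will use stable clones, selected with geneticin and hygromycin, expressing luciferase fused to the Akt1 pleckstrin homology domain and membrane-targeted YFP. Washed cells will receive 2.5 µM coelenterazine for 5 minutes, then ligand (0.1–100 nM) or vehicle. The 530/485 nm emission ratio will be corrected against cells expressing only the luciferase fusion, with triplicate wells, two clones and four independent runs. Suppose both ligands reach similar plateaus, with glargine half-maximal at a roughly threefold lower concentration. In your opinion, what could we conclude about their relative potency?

Let's start with what the signal means. PIP3 recruits the luciferase-tagged PH domain to the membrane, where it transfers energy to YFP, so the corrected ratio follows PIP3 accumulation. We then need to ask whether anything could shift one ligand's curve relative to the other's.

The sensor itself is one candidate, since it binds PIP3 and could compete with endogenous Akt, shield the lipid from phosphatases or soften feedback. That could change the amplitude, timing and absolute EC50. But both ligands meet the same sensor in the same cells, and it acts downstream of receptor binding. To manufacture a threefold gap, it would have to treat PIP3 made in response to glargine quite differently from PIP3 made in response to insulin. That is unlikely, especially if both clones agree. Sensor saturation could make the plateaus look alike, so we should describe them as similar maximal responses in this assay.

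We might also worry about glargine's poor solubility at neutral pH, or its conversion to metabolites with more insulin-like activity. At nanomolar concentrations in a short assay on washed cells, both effects should be small. They would also tend to weaken glargine's apparent advantage, so they cannot readily explain it.

The direction makes biological sense, too. MCF-7 cells carry abundant IGF-1 receptors and insulin/IGF-1 hybrid receptors, and glargine engages IGF-1 receptors more strongly than insulin does. Our readout sums all these inputs without identifying which is responsible.

So we can conclude that glargine is roughly three times as potent as insulin at stimulating PIP3 production in these MCF-7 cells, with a similar maximal response. We would report the EC50 ratio with its confidence interval across the four runs. It does not establish threefold greater insulin receptor affinity, proliferation or activity in patients, where glargine is extensively metabolised.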